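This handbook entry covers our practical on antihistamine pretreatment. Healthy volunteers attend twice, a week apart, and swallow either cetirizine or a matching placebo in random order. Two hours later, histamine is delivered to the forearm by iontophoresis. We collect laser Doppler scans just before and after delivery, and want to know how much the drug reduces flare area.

Flare maps reflect any local dilation, including that from injected pretreatments. Even without itch or wheal, 100 µl of intradermal saline gives around 3 cm², and 1 mg furosemide about double. Findings vary, so measure that background whenever you inject. Here the pretreatment is swallowed, so the ordinary comparison applies.

1. Set the threshold at baseline mean plus two standard deviations, to allow for resting perfusion.
2. Measure the contiguous area above it at a fixed delay, because flare changes over time.
3. Report placebo minus cetirizine within volunteers, because individuals differ.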